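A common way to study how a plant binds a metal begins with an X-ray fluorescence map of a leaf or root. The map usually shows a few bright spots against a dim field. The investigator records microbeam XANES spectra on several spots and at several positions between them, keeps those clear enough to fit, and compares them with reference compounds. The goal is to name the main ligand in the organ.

A microbeam yields a usable spectrum only where there is enough metal. Clear spectra from between hotspots may therefore come from moderately enriched tissue, and their resemblance to hotspot spectra is no evidence about dilute tissue. That tissue may hold most of the metal, bound to another ligand. Record bulk XANES on matched material, kept frozen or intact, and compare it with the hotspots using identical standards and energy calibration. Name the organ's main ligand from the bulk fit. Lacking that measurement, report the sampled locations with their relative loading, and call overall speciation undetermined.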